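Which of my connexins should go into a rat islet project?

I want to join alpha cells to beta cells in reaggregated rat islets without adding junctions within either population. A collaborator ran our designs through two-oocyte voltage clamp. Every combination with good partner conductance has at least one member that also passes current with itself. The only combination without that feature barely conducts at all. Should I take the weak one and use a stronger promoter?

Picking the weak combination now would treat your stronger ones as proven failures in rat cells, where they have never been tested. An engineered connexin can self-couple in oocytes and still give no detectable self-coupling in mammalian cells or animals. The support for this is limited to a single variant, so some or all of your positives could carry over. Here is how to find out.

Start by fusing each candidate to green and to far-red fluorescent protein. Transfect separate HEK293FT dishes, then plate the colours together. Docked junctions get internalized, taking the neighbour's label with them. On the cytometer, gate out doublets and compute 100 × dual-labelled cells / transfected cells.

Cover self, partner, Cx43 and Cx36, the last being especially relevant because beta cells express it. Use about six replicates each. Compatible proteins score around 12–25% and incompatible ones around 1–3%, but judge against your own incompatible controls. Image the membrane too, since failed trafficking also scores low.

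Follow with dual patch clamp in a Cx43/Cx45 double knockout, because ordinary HEK coupling can swamp a small added current. Begin with about ten pairs per condition, hold at −45 mV, and step one side from −160 to +70 mV. Test junctional current at the largest voltage difference against untransfected knockout pairs by rank-sum tests, correcting for multiple comparisons.

**Make your choice from these mammalian results, even where the oocytes disagree.** You want partner coupling with both self-pairings at background. A nonsignificant difference is insufficient unless the interval also excludes a leak large enough to affect your islets. Redesign candidates whose unwanted coupling persists.

Finally, compare untreated islets, the intended combination, and each variant in both cell types, repeating this in animals if you transplant. Only the intended combination should change physiology. Secretion can miss weak coupling, so patch same-variant neighbours if that matters. The docking tests also leave open whether your proteins coassemble with native Cx36.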